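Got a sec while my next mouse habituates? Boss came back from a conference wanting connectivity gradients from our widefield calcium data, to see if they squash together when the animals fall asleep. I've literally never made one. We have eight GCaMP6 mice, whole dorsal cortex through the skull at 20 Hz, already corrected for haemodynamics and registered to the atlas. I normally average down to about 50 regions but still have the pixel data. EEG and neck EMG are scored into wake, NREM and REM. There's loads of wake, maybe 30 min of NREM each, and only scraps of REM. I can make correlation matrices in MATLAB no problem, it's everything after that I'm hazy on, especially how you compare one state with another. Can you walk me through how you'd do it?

Grab BrainSpace for MATLAB and compare wake with NREM within each mouse, using your 50 regions. A gradient gives regions with similar connectivity patterns similar scores, so squashing means a smaller spread of scores. Leave REM as exploratory.

Use quiet wake, since movement dominates widefield signals, and drop about 10 seconds either side of transitions. Filter the continuous recordings first, say at 0.1 to 4 Hz, then take equal amounts of each state, ideally from the same sessions. Make one correlation matrix per mouse per state, and average them all in Fisher z space for a reference.

Fit that reference with GradientMaps, using diffusion embedding and the normalised angle kernel. Set sparsity to about 50, because the default of 90 leaves just five connections per region. Paint the first three gradients onto the cortex and look for smooth, roughly symmetric maps. Then fit each mouse's matrices with identical settings and Procrustes alignment to the reference, since gradients can flip sign or swap order. Don't z-score the resulting gradients, as that erases the squashing.

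Take the standard deviation of gradient one as your main measure, with range alongside for your boss. Plot the eight wake and NREM pairs and run signrank on them. For the figure, scatter gradient one against gradient two for each state on identical axes.

The main trap is that NREM slow waves can raise correlations everywhere, so repeat the analysis with global signal regression, and separately for 0.1 to 1 Hz and 1 to 4 Hz. If regression removes the effect, it probably reflects shared cortical activity. Check sparsities of 0 and 80 too, plus the cosine kernel, since normalised angle can mute state differences in coarse fMRI data, though that may not carry over to calcium. Report every version and whether the direction agrees. Move to coarsely binned pixels only if the maps look too blocky.

Start with one mouse and compare two separate chunks of wake. That shows you how big a difference you get without any sleep at all.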